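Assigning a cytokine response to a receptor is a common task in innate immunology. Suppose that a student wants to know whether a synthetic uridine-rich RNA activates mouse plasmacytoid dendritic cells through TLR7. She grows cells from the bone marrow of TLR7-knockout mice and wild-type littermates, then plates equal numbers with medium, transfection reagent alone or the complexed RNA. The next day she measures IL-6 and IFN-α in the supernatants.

The analysis depends on how the receptor was disabled. When TLR7 is blocked with the phosphorothioate oligonucleotide IRS661, the reference wells usually receive a supposedly inert 15-mer. That molecule can provoke cytokine release from these cells and so exaggerate the blockade. Such experiments call for a scramble at the antagonist's concentration, shown to be neutral for every cytokine in both resting and stimulated cultures.

Here the receptor was removed genetically. The reference cells are from wild-type littermates and receive no control oligonucleotide, so this source of bias is absent. The student should make the standard comparison between genotypes.

For each mouse and cytokine, subtract the reagent-only value from the value with complexed RNA. Average these responses within each genotype, and estimate the TLR7-dependent fraction as 1 − (knockout response / wild-type response). Report a confidence interval, treating mice as the independent replicates. A fraction near one means that the response requires TLR7, whereas a clear response in knockout cells points to an additional pathway.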